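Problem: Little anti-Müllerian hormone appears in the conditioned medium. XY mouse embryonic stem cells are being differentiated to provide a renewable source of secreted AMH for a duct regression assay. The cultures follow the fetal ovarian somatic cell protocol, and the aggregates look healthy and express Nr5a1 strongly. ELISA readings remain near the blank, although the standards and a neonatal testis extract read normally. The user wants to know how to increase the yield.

Add the WNT inhibitor IWR1 at 20 μM on day 4 of a fresh differentiation, and leave BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. The likely fault is cell identity. The unmodified recipe makes Foxl2-high cells with little Amh, whatever their sex chromosomes, so concentrating the medium or growing more aggregates leaves the cause untouched.

Use 10% KnockOut Serum Replacement if possible, and collect around day 8, because differentiation is unfinished on day 6.

Avoid the tempting shortcuts. Raising FGF9 to 100 ng/mL does not replace WNT inhibition. Omitting the early CHIR99021 removes the driver of Nr5a1 induction. Blocking BMP4 is untested and unnecessary, despite its ovarian role in embryos. The minimum IWR1 dose is unknown, so do not assume that 2 μM is enough.

To confirm the repair, sort Nr5a1-positive cells from treated and untreated cultures. Treatment should raise Amh, Dhh and Hsd17b3 and lower Foxl2, Fst and Rspo1. Secreted yield is not established, so repeat the ELISA, and include cell-free medium containing IWR1 as a control in the duct assay.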